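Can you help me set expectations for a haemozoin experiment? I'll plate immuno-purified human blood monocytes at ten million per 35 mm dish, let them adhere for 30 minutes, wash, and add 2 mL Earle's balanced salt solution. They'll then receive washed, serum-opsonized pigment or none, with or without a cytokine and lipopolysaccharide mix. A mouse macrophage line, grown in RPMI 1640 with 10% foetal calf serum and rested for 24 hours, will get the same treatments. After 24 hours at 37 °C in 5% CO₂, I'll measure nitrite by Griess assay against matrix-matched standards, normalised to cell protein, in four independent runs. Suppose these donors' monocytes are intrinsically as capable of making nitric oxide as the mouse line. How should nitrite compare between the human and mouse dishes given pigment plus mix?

Let's follow what each dish sits in for those 24 hours. Nitric oxide synthase makes its product from arginine, and sustained output depends on an outside supply. As described, our mouse cells have RPMI, with about 1 mM arginine, plus serum. Our human cells have Earle's solution, which provides salts, bicarbonate and glucose but no amino acids.

Could internal stores cover the gap? Ten million monocytes hold roughly a few microlitres of cell water, so even 1 mM internal arginine gives only a few nanomoles. Fully converted in 2 mL, that is around 1–2 μM, near the Griess detection limit. Protein breakdown will add some, but protein synthesis competes for it, and the washed pigment brings little. A well-stimulated mouse line typically reaches tens of micromolar.

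The same medium also hampers induction. We are asking crowded, starved cells to make a new enzyme, without the serum binding protein that helps them sense lipopolysaccharide. Some may detach or die. Matrix-matched standards correct the colour reaction and protein normalisation corrects for cell mass, but neither restores nitric oxide that was never made.

We might also wonder about the pigment, since haem can scavenge nitric oxide and particles disturb absorbance. Both species receive it, though, and we can spin it out before reading, so it is unlikely to rival the difference in medium.

So we should expect much less nitrite per milligram of protein in the human dishes, probably near background, against a clear mouse signal, even with equal intrinsic ability. That would look like a species difference without demonstrating one. For a fair comparison, we should run both in the same arginine-containing medium with the same serum, preferably a low-nitrate, phenol-red-free one, at comparable densities and rest times, and check viability at 24 hours. Mouse cells in Earle's solution with and without arginine would show how much the medium costs us.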